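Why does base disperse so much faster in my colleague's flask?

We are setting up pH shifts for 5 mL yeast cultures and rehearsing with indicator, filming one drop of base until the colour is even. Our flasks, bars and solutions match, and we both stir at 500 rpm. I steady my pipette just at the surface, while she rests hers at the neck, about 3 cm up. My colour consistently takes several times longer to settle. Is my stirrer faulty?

Her drops fall 3 cm and yours do not. At this volume, that can speed mixing roughly five- to eightfold, at least matching the three- to fivefold from doubling rpm, so equal stirring does not guarantee equal mixing. On one stirrer, clamp the pipette 0, 1.5 and 3 cm above the liquid and time four drops per height at each of 250, 500 and 800 rpm. You need the whole grid, because slow stirring can cancel the advantage and its size depends on the flask. Then agree on both settings.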